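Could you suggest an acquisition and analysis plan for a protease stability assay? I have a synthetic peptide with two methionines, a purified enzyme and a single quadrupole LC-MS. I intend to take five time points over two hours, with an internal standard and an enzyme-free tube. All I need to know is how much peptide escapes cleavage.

Record the oxidized full-length peptide along with the unmodified form, and add their areas. Both are uncleaved, and oxidation can affect almost half the material over your time course, so omitting it could create a false decay.

Scan your first and last samples for ions 16/z and 32/z above the usual ones, where z is the charge. Monitor every form found in all aliquots. Divide the summed area by the internal standard area, then express that as a percentage of time zero. Don't correct using the enzyme-free tube, because oxidation may depend on the enzyme preparation.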